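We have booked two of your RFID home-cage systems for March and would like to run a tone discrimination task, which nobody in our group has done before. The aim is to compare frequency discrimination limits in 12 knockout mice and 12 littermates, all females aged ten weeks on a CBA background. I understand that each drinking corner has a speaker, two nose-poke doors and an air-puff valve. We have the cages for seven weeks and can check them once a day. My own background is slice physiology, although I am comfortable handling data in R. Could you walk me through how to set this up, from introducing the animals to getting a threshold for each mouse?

I would run a go/no-go task in which each corner visit triggers a tone: one frequency means a nose-poke gives water, and another means it brings an air puff. Implant transponders under isoflurane one to two weeks beforehand, and house six of each genotype per cage so that cage and genotype aren't confounded. Calibrate every speaker at head position with an ultrasonic microphone.

In week one, leave the doors open for three days, then require a poke for about five seconds of access. Play the safe tone on every visit, say 200 ms pips at 8 kHz and 65 dB SPL, twice a second with 5 ms ramps. Check each mouse's licks daily and weigh regularly. Give free water to any that hasn't drunk in 24 hours.

In weeks two and three, introduce a 14 kHz warning on 5% of visits, rising to 20%, with a brief puff of about 1 bar. Vary the level by 5 dB either way so loudness is no cue. Aim for d′ above 1.5 on three consecutive days, and soften the puff if visits collapse.

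In weeks four to six, add warnings 40, 20, 10, 5 and 2% above the safe frequency, introducing the easiest first and then interleaving them. Keep a third of warnings easy, and collect at least 50 trials per step per mouse. Save week seven for slow learners or finer steps. If interleaving disrupts performance, run each step for three or four days instead.

Before scoring, plot week one's visit durations with and without pokes. Mice often dart in and out without trying to drink, and counting that as withholding inflates false alarms and thresholds. If there is a distinct peak of brief, pokeless visits, choose one cutoff covering it and exclude all shorter visits, whatever the tone or response. Report thresholds with and without exclusion, since some quick exits are real avoidance.

In R, calculate d′ as qnorm(hits) minus qnorm(false alarms), using the proportions of warning and safe visits without a poke and adjusting values of zero or one. Fit a curve against log frequency difference, take d′ = 1 as each mouse's threshold, and compare log thresholds by genotype with cage as a factor. If possible, record auditory brainstem responses afterwards, since hearing loss could masquerade as poor discrimination.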